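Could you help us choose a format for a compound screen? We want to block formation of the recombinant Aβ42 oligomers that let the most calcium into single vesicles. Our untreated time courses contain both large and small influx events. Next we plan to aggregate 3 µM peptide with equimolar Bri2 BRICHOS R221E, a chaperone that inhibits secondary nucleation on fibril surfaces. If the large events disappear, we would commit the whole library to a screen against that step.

Don't choose the screen on that result. In this Aβ42 assay, BRICHOS R221E suppresses large events even when the oligomers responsible have already formed, so losing them does not tell you which step to target.

First divide an untreated reaction at its aggregation midpoint. Give one half equimolar BRICHOS and the other buffer, incubate briefly, and count large and small events separately, with a chaperone-only control. A drop rules BRICHOS out as a guide to origin. The choice then rests on three experiments:

1. Fit both event time courses together with fibril growth at 2, 3 and 5 µM peptide, allowing for primary nucleation, which needs no fibrils.
2. Compare unseeded reactions with ones given sonicated fibrils at 2.5% of the monomer concentration. Seeded Aβ42 gives mostly small events.
3. Add the unrelated secondary-nucleation inhibitor M1 at 0, 5 and 20 µM to 3 µM peptide. It reduces small events and leaves large ones dominant.

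Your target probably arises through primary nucleation, so the proposed screen could select compounds that spare it. Commit the library only when all three experiments support the same route.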